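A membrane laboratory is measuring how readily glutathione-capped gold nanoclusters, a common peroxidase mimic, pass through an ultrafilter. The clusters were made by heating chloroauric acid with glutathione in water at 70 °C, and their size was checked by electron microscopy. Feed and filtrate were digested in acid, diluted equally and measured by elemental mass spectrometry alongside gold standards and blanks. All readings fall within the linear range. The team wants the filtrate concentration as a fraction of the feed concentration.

Write the signal as S = b + kc, where b is the blank and c is gold concentration. When S is a catalytic colour rate, k depends strongly on synthesis pH, and growing clusters near pH 2 instead of pH 10 sacrifices most of the sensitivity. Here, however, the clusters are digested and their gold atoms counted, so k is an instrument response independent of catalysis. The ordinary preparation and calculation therefore stand. Rearranging gives c = (S − b)/k, and the required fraction is (filtrate signal − b)/(feed signal − b).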